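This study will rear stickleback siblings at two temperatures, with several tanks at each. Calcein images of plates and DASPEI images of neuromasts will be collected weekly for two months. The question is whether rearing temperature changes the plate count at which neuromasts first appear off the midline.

Neuromast analyses will include only first DASPEI exposures, since repeat staining reportedly misses organs and could mimic delayed development. Each tank will supply new fish weekly, to be double stained once and retired. Separate fish receiving only weekly calcein will supply plate trajectories. We will compare the proportion of fish with off-midline neuromasts between temperatures at matched plate counts, treating tanks as replicates. Onset will thus be inferred across individuals. Because support for the restriction is limited and inconsistent between laboratories, additional fish restained throughout will be checked against stage-matched siblings stained once.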